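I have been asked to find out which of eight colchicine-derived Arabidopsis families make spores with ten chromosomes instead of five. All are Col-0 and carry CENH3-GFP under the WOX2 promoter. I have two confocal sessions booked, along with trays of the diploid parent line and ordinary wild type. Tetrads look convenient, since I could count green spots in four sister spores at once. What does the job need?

A spore's green spots have two sources at different times. From meiocyte to young microspore there is typically one dot of the plant's own fluorescence, gone by mid-uninucleate. The centromere signal arrives at late uninucleate. Tetrads could therefore give me one spot per spore in every family, whatever its ploidy.

Not every lab gets the same picture, so my first session goes to wild type and the diploid parent, tetrads through binucleate spores, with the settings locked. I want a stage where wild type is free of dots and the parent mostly gives five, never six or more.

Then I'll take stacks through whole nuclei, three batches of 100 or more spores per family. About a seventh of normal spores will come up short. If overlapping centromeres are responsible, ten could be harder to resolve than five, so I'll compare whole distributions with the parent and won't demand ten every time.

I'll skip tetrad counting and use the second session for late uninucleate spores, provided they pass. If no stage does, I'll make spreads.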